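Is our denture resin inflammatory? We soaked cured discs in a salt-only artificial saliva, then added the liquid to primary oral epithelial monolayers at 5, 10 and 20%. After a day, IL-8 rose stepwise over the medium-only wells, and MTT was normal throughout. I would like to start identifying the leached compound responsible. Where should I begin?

Begin with disc-free saliva, because your saliva percentage rose with your dose. The salt solution alone can raise IL-8 up to roughly 15-fold in these cells without affecting MTT. Run blanks at 1, 2.5, 5, 10 and 20% against medium. Keep the highest percentage within a tolerance preset from control variability, hold it constant, and divide extract by matched blank. If none qualifies, extract in medium or try 3D tissue, where IL-8 appears steadier. Evidence is limited and effects vary, so measure blanks for each recipe, cytokine and model.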